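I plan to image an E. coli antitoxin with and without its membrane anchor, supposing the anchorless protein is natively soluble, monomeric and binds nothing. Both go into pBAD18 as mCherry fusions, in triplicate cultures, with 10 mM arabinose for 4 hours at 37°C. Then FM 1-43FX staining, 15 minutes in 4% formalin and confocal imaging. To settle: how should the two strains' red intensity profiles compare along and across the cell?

I'm borrowing a membrane-versus-cytoplasm test that works most easily in large cells, so I first ask whether E. coli is wide enough. It is roughly a micrometre across, against a confocal resolution of roughly 250 nanometres. A mid-plane section should separate the two edges, although blur will partly fill the centre.

I'm also relying on the tag having no preferred location. Could four hours of strong induction make mCherry clump at the poles? It is monomeric and generally soluble in E. coli, and its partner here is soluble and binds nothing. Aggregates would have to capture a substantial share of the fluorescence to reshape the average profile, which seems unlikely.

Finally, FM 1-43FX has a broad emission that could add a false red rim. It absorbs little at 561 nanometres, however, so sequential excitation should leave that small beside overexpressed mCherry.

I therefore expect the anchorless fusion to give one broad central hump across the cell, inside the FM outline, and a fairly flat plateau along it, tapering at the poles. The anchored fusion should give two transverse peaks coinciding with the membrane stain, with a dip between them. Along the midline it should show a lower interior, with peaks where the line crosses the polar membranes and any septum.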